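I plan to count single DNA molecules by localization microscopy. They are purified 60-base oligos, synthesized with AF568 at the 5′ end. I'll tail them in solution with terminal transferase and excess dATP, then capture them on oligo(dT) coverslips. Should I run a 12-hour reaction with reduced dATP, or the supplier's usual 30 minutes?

Best answer: Plentiful natural substrate in a single-molecule fluorescence assay can be a warning sign. If a label and an unlabelled rival must pass through the same enzyme, the rival can monopolize it, and some targets go unseen.

That happens when DNA breaks in fixed cells are counted with a bulky dye-dUTP. Natural dNTPs probably outrun it and produce dark tails, which is why that assay uses 50 µM dye nucleotide against 10 µM dNTPs for about 12 hours at 37 °C.

But the contest needs a dye nucleotide waiting to be added, and you have none. Your fluorophore was attached during synthesis, so a tail of pure dA is exactly what you want and cannot leave a molecule unlabelled. Keep the excess dATP, run the usual 30 minutes, and capture as planned.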